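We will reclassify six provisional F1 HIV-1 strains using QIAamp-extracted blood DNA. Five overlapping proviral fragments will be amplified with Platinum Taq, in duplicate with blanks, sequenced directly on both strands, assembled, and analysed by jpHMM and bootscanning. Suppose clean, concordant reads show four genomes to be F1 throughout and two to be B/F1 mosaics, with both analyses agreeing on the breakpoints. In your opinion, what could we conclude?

The design suits the question, because overlapping fragments reveal subtype changes that typing a single region would miss.

One consideration is whether Taq could have created the mosaics by switching templates. That would require both B and F1 templates in the same reaction, through dual infection or contamination. The same chimera would then have to dominate independent amplifications. Switching generally produces minority products with scattered junctions, whereas direct sequencing reports the majority sequence, and a substantial mixture of subtypes would give double peaks. Clean reads on both strands, concordant duplicates and negative blanks make this explanation very unlikely. Agreement between jpHMM and bootscanning then supports where the breakpoints lie.

Comparing those breakpoints with known circulating recombinant forms will determine how the mosaics are named. Two genomes alone cannot define a new circulating form, which requires three epidemiologically unlinked cases.

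I would conclude that four strains are subtype F1 across the sequenced genome, and that the other two are genuine B/F1 recombinants and should be reclassified accordingly.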